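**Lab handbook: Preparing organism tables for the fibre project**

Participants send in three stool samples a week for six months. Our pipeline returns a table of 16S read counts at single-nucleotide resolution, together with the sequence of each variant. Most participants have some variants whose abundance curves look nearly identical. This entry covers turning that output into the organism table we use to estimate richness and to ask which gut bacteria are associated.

Most people first plot the ratio of two variants, merging them if it is flat with memoryless residuals and splitting them if it is autocorrelated. Either call can be wrong. Interdependent species may track within counting noise, while true gene copies drift when coexisting strains carry them in different proportions. Steps 3 to 5 therefore make the decision.

1. List strongly correlated pairs for each participant, using both counts and proportions. Sequencing depth can create correlation in the former, and normalization can create it in the latter.
2. Classify both sequences with a curated gut reference and compute their percent identity. This exposes distant pairs and tells you which genomes to fetch.
3. Run local BLAST with both sequences against whole genomes of both taxa and their close relatives. Save the best full-length match for each variant in each genome, with coordinates. A single representative 16S per species cannot show variation among copies.
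4. Merge tightly covarying variants that match exactly at separate loci of one genome, because this shows that a cell can carry both. If the ratio drifts, record that multiple strains may be present.
5. Keep variants apart, however steady their ratio, if each closely matches a different taxon and poorly matches the other's genomes. Use divergence among those genomes' own copies, typically around 1% or less, as the yardstick. Record a possible interaction or common habitat, since correlation cannot tell which.
6. Mark close variants as unresolved if no genome holds both, and calculate richness each way. Draft assemblies often collapse rRNA copies, and the participant's strain may never have been sequenced.
7. Audit each merge. Reads should roughly follow the genomic copy ratio, and a sample rich in just one variant calls for review.

The procedure has had little validation, and a reference genome cannot prove what resident cells carry. Sequence the participant's isolates when a conclusion rests on one pair. For poorly sequenced lineages, label merges provisional.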